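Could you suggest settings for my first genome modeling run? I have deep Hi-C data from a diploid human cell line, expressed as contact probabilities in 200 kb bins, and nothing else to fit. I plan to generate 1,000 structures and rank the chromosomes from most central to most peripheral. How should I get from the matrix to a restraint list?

Most people would begin by deleting everything under 1% as noise. That would distort your ranking, because the many infrequent contacts between chromosomes jointly hold them in place. Give interchromosomal pairs their own cutoff of about 0.002, which means two structures in your thousand. A modest relaxation to 0.008 is not enough. Load the strongest contacts first and work downward, alternating assignment and optimization until each stage converges. This value has been tested only on idealized data, so verify several central and peripheral chromosomes by FISH.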